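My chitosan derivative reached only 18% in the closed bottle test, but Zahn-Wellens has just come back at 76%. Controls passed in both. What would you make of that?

My best bet is that much of the 76% is removal onto the sludge. Zahn-Wellens measures disappearance from solution, whereas the closed bottle measures oxygen consumed. Many chitosan derivatives bind strongly to negatively charged flocs or precipitate near neutral pH, and either counts as removal. Passing controls don't exclude that.

Real degradation is the next possibility, since Zahn-Wellens has vastly more biomass and a better chance of adaptation. Chitosan itself is biodegradable, though heavy substitution slows it down. Less likely, an antimicrobial derivative, particularly a quaternised one, inhibited the sparse closed bottle inoculum. Only a toxicity control containing both your material and the reference checks that.

Look first at the three-hour sample, comparing it with the calculated dose, because binding can happen before the time-zero sample is taken. A loss above about 20% points to physical removal. A clean sample followed by a steady fall doesn't establish biodegradation, because the polymer or its fragments may bind later. Also stir the material overnight in sludge-free medium at test pH and measure DOC before and after filtering, which will reveal precipitation or filter losses.

To settle it, measure oxygen uptake and DOC in the same sealed respirometer bottles for 28 days. Use 100 to 500 mg/L washed solids from the same sludge source, at 2.5 to 4 mg per mg test carbon, with enough headspace oxygen for both polymer and sludge. This keeps the inherent-test loading, though it isn't a standardised method. Include blanks, a toxicity control and unmodified chitosan, and correct for nitrification. Uptake reaching about 60% of theoretical would show substantial mineralisation, while high DOC loss with little uptake suggests sorption.

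Without a respirometer, run a CO2 evolution test (OECD 301B) with DOC at 10 to 20 mg carbon/L and 30 mg/L solids, extending to 60 days if it is still rising. If both stay low, repeat at Zahn-Wellens sludge levels with CO2 trapping and good blanks. If the toxicity control fails, lower the dose. Base theoretical values on measured elemental composition, since moisture and counterions matter, and acetic acid used for dissolving could account for your whole 18%.

For now, I'd report it as not readily biodegradable, with 76% elimination in Zahn-Wellens, and hold off claiming inherent biodegradability.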